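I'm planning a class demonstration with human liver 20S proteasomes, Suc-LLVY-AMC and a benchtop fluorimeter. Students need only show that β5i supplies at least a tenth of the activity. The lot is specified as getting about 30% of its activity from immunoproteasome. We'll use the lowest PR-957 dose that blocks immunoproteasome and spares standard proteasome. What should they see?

You're applying a dose tuned on one sensitive target to a mixture, which can leave less sensitive members undercounted. In liver, the β1–β2–β5i intermediate needs more PR-957, so part of its activity may well survive and resemble standard proteasome. Someone measuring the whole β5i share would need to calibrate on that subtype.

For this to spoil your demonstration, though, the missed activity would have to decide whether you reach a tenth. Immunoproteasome alone takes you well past that, and any inhibition of intermediates only adds to it.

Expect a fall of about 30% or more. Use your planned dose, have the students calculate 1 − treated rate/vehicle rate, and let them conclude that β5i supplies at least a tenth.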